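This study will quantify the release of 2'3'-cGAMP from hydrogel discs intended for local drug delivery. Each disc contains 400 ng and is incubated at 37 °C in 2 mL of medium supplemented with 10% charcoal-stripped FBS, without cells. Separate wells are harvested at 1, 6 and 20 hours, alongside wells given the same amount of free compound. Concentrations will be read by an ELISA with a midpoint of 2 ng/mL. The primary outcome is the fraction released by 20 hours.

The analysis will assume that released cGAMP remains largely intact. Although ordinary FBS degrades it through soluble ENPP1, stripped FBS can lack this activity while retaining most other protein. No decay rate taken from ordinary serum will be applied, because doing so would inflate the release estimates.

Complete release would give 200 ng/mL. Dividing by the assay midpoint sets a dilution of 1:100, which will apply to free-compound wells at every time point, including an added time-zero sample. Disc samples will be read at both 1:100 and 1:10 to allow for slow release.

Fraction released will equal concentration multiplied by 2 mL and divided by 400 ng. Stability will be calculated as the free-compound concentration at 20 hours divided by that at time zero, and is expected to approach one.

Because the supporting observation concerns a single commercial product, every serum lot must pass this check. A lot with substantial loss will be replaced and the incubation repeated. The results will not be used to infer persistence in blood, where degradation is expected.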